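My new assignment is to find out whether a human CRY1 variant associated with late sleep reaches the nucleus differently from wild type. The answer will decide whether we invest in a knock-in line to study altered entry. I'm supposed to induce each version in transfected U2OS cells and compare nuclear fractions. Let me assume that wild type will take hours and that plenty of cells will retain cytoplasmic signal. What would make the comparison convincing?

With a reference that sluggish, a simple side-by-side could give an answer peculiar to these cells. I'm thinking of fly PER and TIM, whose late, partial entry in one S2 subline becomes earlier and fuller with added importin α1, even though extra importin α1 has no effect on the fly's period. CRY1 need not follow suit, but checking is cheaper than a knock-in.

I'll start with inducible wild type and the best-supported importin for CRY1, expressed full length from a constitutive promoter. Control wells get the same mass of empty vector. I'll fix at two, four and eight hours and, with the identities hidden, call at least 100 cells per condition nuclear, uniform or cytoplasmic.

Any improvement, whether it came from filling a shortage or from forcing a regulated step, would give me the same next task, which is to see whether a variant difference holds at both importin levels. So if wild type is unaffected, I'll compare the alleles without added importin. If it responds, I'll test both alleles with and without it, report the dose sensitivity, and hold the knock-in order until I have both comparisons.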